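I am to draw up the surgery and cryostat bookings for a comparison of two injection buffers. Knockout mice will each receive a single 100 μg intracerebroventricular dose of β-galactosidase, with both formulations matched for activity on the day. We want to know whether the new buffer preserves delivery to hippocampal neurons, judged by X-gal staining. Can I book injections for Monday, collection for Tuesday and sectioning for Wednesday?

My first thought is that one buffer might inactivate the enzyme in storage, but matching activity on the day covers that.

What bothers me more is that everything hangs on one observation, made soon after the start. Until a slow process has had time to finish, it looks the same as a broken one. Yeast workers meet this with FM4-64, a dye that travels from the cell surface to the vacuole. For unknown reasons it takes hours in cultures that are ceasing to grow, and the half-hour wait used for growing cells catches it in transit.

Tuesday sounds ample because fibroblasts stain within hours and enzyme spreads through bulk brain within a day, but neither measures accumulation in neurons. Both groups would probably have blank neuronal layers, and we might reject a good buffer or call the two equivalent.

Although the evidence is only qualitative, staining at this dose is mainly perivascular at 24 hours and appears in hippocampal neurons at 48. So I'll book collection for Wednesday, a full 48 hours after each injection, and sectioning afterwards. Any spare mice go to Friday, in case the new buffer slows arrival. I'll score CA3 separately from vessels, and treat vessel-only staining as grounds for a later collection before blaming either buffer.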